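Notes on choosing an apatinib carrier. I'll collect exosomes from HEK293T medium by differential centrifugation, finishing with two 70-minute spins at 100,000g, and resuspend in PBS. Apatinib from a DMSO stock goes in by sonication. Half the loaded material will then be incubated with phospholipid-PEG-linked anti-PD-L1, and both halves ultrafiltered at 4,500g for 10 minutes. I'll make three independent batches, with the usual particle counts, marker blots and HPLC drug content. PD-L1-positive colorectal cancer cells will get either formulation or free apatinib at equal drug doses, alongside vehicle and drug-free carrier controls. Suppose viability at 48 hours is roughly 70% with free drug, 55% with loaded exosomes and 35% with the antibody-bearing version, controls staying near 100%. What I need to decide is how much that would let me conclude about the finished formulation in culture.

Let's first follow the drug. A 100 nm vesicle weighs roughly half a femtogram, so ten billion weigh about 5 µg, while a millilitre of 10 µM apatinib contains about 4 µg. We could therefore exceed the carrier's capacity, and because apatinib is poorly soluble, some may remain as fine precipitate that the filter retains. The antibody half may also leak drug during its extra incubation. To explain 55% versus 35% viability by dosing alone, we would probably need an error approaching twofold. With doses set by HPLC on each finished preparation, errors should be nearer 10%. We know how much drug we added, although not that it is all inside vesicles.

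Next we follow the antibody. At about 150 kDa, and larger in lipid micelles, unattached conjugate will stay above a typical 10–100 kDa membrane. Could it cause the extra 20-point drop itself? There are no T cells for checkpoint blockade to release, and drug-free carriers, including the antibody-bearing one, stay near 100%, so direct toxicity is unlikely. The conjugate might still improve drug dispersion or uptake, but that would be part of how this preparation works.

If the ranking holds across our three batches, we can conclude that the finished formulation reduces viability more than loaded exosomes or free apatinib at this dose and time in these cells, with little carrier toxicity. That justifies taking it forward. Attributing the gain specifically to PD-L1 targeting would require an isotype-conjugate comparison or PD-L1-negative cells.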